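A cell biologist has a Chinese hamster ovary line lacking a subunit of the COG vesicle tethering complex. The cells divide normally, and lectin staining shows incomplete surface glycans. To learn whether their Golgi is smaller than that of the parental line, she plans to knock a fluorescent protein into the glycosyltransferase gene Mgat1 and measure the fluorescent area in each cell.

**Does normal division show that this tag is safe?**

No. Tagging could further weaken impaired glycosylation. Evidence for intolerance comes from one yeast deletion, so she should test by editing both lines together.

**Would less fluorescent area prove that the Golgi shrank?**

No. Glycosyltransferases need retrograde transport to stay in place and can disappear from cisternae that remain, whatever the tag's size.

**What should she label?**

She should choose a Golgi protein outside glycosylation and COG-dependent recycling, preferably one already tagged in this line, then verify its compartment and compare total and Golgi fluorescence in both lines.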